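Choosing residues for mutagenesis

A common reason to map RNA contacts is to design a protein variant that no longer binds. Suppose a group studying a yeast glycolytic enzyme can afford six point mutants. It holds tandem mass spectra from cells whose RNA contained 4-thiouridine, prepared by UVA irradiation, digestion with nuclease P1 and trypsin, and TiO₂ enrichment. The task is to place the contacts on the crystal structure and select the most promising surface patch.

In data of this kind, the most abundant adduct can be one nucleotide with two phosphates, even though P1 generates 5′-monophosphates. A contact map that assumes one phosphate per nucleotide may therefore omit its largest body of evidence. A real binding patch could look empty, and the mutants would be spent elsewhere.

Before ranking residues, search with both +385.9916 Da (4-thio-UMP − H₂S + HPO₃) and +306.0253 Da (4-thio-UMP − H₂S). Define them as cleavable and unrestricted in residue. Permit two or more missed cleavages, since most crosslinked peptides contain a skipped site, especially those linked through lysine or arginine. Filter to 1% false discovery rate and compare the adduct counts, because the diphosphate's lead has not been widely confirmed.

These matches should not be mistaken for regulatory phosphorylation sites. The class remains dominant after lambda phosphatase removes protein phosphates, indicating that the additional phosphate belongs to the nucleotide. A treated parallel sample checks this locally. For each candidate, also require fragments that locate the crosslink and show any serine, threonine or tyrosine to be unphosphorylated. Then pool sites from both adducts and mutate where they cluster.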